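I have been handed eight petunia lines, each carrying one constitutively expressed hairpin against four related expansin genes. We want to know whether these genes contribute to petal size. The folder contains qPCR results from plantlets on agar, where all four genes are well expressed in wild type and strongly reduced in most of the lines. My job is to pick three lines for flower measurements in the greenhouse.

We will score petals, so I need petal RNA before choosing. A gene silenced on agar might escape, or even exceed wild type, in flowers, despite the constitutive promoter. That warning comes from a few fungi, so I will test it here.

I will flower all eight lines beside wild-type and empty-vector plants, sample expanding petals from three plants each, and measure every target against stable references. Then I will rank lines gene by gene against wild-type petals of the same stage, since an average could hide one rising transcript.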